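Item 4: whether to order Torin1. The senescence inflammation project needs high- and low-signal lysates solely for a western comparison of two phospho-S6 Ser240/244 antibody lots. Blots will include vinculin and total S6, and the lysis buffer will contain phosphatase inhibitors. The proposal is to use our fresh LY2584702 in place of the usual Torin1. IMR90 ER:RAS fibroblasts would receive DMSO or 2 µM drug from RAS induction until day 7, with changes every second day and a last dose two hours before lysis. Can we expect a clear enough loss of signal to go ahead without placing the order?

Torin1 and LY2584702 reach this site by different routes. Torin1 blocks mTOR and so shuts down both S6 kinases, while LY2584702 acts directly and is best characterized against S6K1. The difference that could matter is S6K2, which also phosphorylates Ser240/244 and might sustain some signal. However, 2 µM is well above the concentration generally needed to suppress S6 phosphorylation in cells, and a preference for one isoform offers less protection at such a dose. A faint residual band is possible, but you only need a low sample.

The phosphorylation sites on S6 are not equivalent either. RAS drives ERK and RSK, and RSK can maintain Ser235/236 when S6 kinase is inhibited. That would be a real concern with an antibody to those residues. Yours recognizes Ser240/244, which depends much more strictly on S6 kinase, so this bypass should contribute little. Torin1's additional effects on 4E-BP1 and AKT would matter for interpreting inflammation, but these lysates serve only to compare antibody lots.

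Cells at day 7 also differ from cells at induction, and a week allows time for drug decay or feedback signaling. Fresh compound, regular replacement and a dose two hours before lysis deal with decay, while any increased upstream drive still meets an inhibited kinase. At the high end, RAS-induced senescent fibroblasts keep mTORC1 active, so the DMSO sample should give a strong band, which the phosphatase inhibitors will preserve. If prolonged treatment changes cell size or ribosome content, total S6 and vinculin will distinguish that from lost phosphorylation or uneven loading.

Finally, both lots will see the same pair of lysates, so incomplete inhibition would affect them equally and leave the comparison valid. You can reasonably expect a clear loss of signal. Proceed with LY2584702 as proposed, and do not order Torin1.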